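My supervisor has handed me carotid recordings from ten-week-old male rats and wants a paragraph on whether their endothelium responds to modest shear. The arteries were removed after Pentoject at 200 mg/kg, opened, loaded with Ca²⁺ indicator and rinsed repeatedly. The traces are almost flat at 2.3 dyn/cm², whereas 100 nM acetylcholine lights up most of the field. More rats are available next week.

Writing "healthy but insensitive to shear" would probably pass off a drug effect as physiology. Pentoject can all but silence flow-evoked Ca²⁺ signals, and rinsing does not restore them. The bright acetylcholine response cannot reassure me, because flow seems to make the endothelium release its own acetylcholine, and adding the agonist skips that step.

First I will verify that saline really crossed the tissue at the stated rate, and copy down the drug's manufacturer, batch and excipients. Next week I will use rising CO₂ at our approved fill rate, confirming death by femoral exsanguination. With everything else unchanged, I will score flow and acetylcholine responses separately. I expect almost every cell to respond to flow.

Since this effect rests on one laboratory's work, I will run a few Pentoject animals alongside. If only the CO₂ arteries respond to flow, the old recordings cannot answer my supervisor's question. Euthatal appears to preserve the response, but I would check it against CO₂ too before switching. For now, my paragraph will say that shear sensitivity is unresolved.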